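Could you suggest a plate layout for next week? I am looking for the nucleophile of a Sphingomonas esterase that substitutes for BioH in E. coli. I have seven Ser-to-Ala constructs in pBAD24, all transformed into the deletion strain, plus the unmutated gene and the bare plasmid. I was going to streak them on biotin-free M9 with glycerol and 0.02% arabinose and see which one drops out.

Make the same medium without arabinose and base your decision on that. Cells use so little biotin that an induced catalytic-serine mutant can still grow, so your layout might produce no dropout.

Include 0.1 U/mL avidin in both media, and add an avidin-free biotin plate for viability. Trust the uninduced streaks if the unmutated gene complements and the bare plasmid cannot. If that gene needs induction, titrate up to the minimum. Growth that appears only with arabinose fits loss of the nucleophile, so take any such mutant forward to purified-enzyme assays.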